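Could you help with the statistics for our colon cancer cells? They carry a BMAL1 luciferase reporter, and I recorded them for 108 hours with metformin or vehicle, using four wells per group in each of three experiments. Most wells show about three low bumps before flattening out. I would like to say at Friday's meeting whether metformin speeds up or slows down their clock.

Measure the period five ways before naming a direction. Shallow cycles can change shape, shifting each landmark differently, so the same wells can show significant shortening by one measure and significant lengthening by another.

Remove spikes and the first 12 hours, subtract a centered 24-hour moving average, smooth over three hours, and keep hours 24 to 96.

For every well, fit y = A·exp(−kt)·cos(2πt/τ + φ), where τ is the period. Then calculate the mean spacing of peaks, troughs, rising mean-crossings, and falling mean-crossings. Keep all five apart, since averaging conceals disagreement.

For each measure, compare metformin with vehicle using 10,000 label permutations within experiments, and multiply the p-value by five, capping it at one.

On Friday, show all five differences. If their signs match, give the direction and range, even if some miss significance. An effect found by just one measure is tentative. If significant effects oppose each other, say that no consistent period change could be established. A second clock reporter or longer recording would be your next check.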